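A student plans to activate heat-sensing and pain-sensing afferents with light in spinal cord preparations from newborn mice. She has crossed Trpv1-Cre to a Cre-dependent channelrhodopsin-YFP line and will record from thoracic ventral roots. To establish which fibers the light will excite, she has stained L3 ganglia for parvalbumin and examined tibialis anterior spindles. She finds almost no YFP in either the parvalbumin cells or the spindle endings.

**1. Most people would first count more L3 sections to confirm specificity. Why is that insufficient?**

Proprioceptors differ in gene expression according to their muscle. Some back proprioceptors express Trpv1 embryonically, switching channelrhodopsin on permanently. Limb-dominated samples largely miss them, yet they could excite her thoracic motor neurons directly.

**2. If a third of back proprioceptors were labeled, what would she see?**

The overall labeled fraction is the subtype's share times its labeled fraction. Expect about 10% × 1/3, or 3%, at L3, but 60% × 1/3, or 20%, in mid-thoracic ganglia. One third is only an illustration, so she must measure the real value.

**3. Where should she look before recording?**

She should score YFP in parvalbumin and Runx3 double-positive neurons at T6-T9, separately from L3-L4. Next she should compare YFP in VGLUT1-positive endings of erector spinae and tibialis anterior. Finally, she should count YFP and VGLUT1 double-positive boutons on ChAT-positive neurons, separating median from lateral motor columns. Labeled back endings and median column contacts would mean that light responses may include proprioceptive input.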